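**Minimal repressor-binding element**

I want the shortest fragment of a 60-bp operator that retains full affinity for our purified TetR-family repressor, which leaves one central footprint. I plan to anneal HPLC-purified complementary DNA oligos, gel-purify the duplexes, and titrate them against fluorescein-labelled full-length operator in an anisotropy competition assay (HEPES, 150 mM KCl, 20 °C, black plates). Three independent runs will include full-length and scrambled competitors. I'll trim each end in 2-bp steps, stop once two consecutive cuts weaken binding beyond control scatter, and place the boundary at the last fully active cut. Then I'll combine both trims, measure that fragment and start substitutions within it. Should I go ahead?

Anisotropy reports how quickly the fluorescein tumbles, which here tracks the fraction of full-length probe bound by repressor. Because the shortened fragments are unlabelled, their size does not enter the signal directly, and trimming never moves the dye closer to the protein. A fragment that had lost specific binding should behave like the scrambled competitor, so nonspecific displacement, already discouraged by 150 mM KCl, would be recognisable.

Very tight binding could compress differences between competitors, making a weakened fragment look fully active. That limit mainly affects competitors that bind more tightly than the probe, however. Yours start equal to it and get weaker, so in an ordinary competition titration without a large protein excess, a meaningful loss should shift the curve relative to the full-length control.

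Short duplexes might also melt or carry leftover single strands, mimicking lost contacts. Gel purification deals with the leftover strands, and a typical TetR-family site, roughly 15–30 bp, should remain paired at 20 °C in this salt. Palindromic operator strands can form hairpins, but purifying the duplex removes those formed during annealing, and later conversion should be slow. End fraying or loss of flanking backbone contacts may set the boundary slightly outside the recognition sequence, which is appropriate when you want the shortest fragment with full affinity.

The trimming logic could fail if a second site compensated for damage to the first, but one central footprint argues against that. Requiring two consecutive weakened cuts guards against stopping at a stray result. Two trims that are harmless separately might still weaken binding together, and you already test the combined fragment before making substitutions.

I would go ahead as planned. I am fairly confident that the remaining risks are small and that this will locate the minimal fragment to the 2-bp resolution of your steps under these conditions.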